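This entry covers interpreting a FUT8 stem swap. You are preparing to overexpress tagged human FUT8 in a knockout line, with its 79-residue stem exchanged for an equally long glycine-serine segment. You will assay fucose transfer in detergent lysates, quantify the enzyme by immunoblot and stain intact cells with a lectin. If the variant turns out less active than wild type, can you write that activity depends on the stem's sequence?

The activity of a swapped enzyme comes from two changes made together, the removal of the native stem and the insertion of a particular linker. In overexpressed human FUT8, a glycine-serine linker of equal residue count gives about half the normal activity per amount of enzyme. A minimal linker gives almost none, yet a 44-residue linker gives all of it. A deficit in your planned variant therefore cannot show that the sequence is needed.

The stem is predicted to be helical, so an equal number of flexible residues may position the catalytic domain wrongly, or the extra disordered chain may be harmful in itself. Neither explanation has been demonstrated. Select lengths by their measured performance, as follows.

1. Build a 44-residue glycine-serine replacement in addition to the 79-residue one. This is the most important step.
2. Express both in the knockout line, with wild-type and empty-vector controls, in three independent transfections.
3. Measure each lysate's activity, subtract the empty-vector background and divide by the amount of enzyme. Include clipped bands when you quantify the blot.
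4. Compare these values with wild type. Do not substitute the lectin stain, because the long linker changes cellular glycosylation only slightly.
5. Keep the 79-residue linker if it comes close to wild type. Otherwise, adopt the shorter one if it is clearly better. That outcome shows that linker choice contributes to the deficit, without revealing how.
6. If neither comes close, try further lengths, a different spacer or partial deletions before describing the sequence as essential.

Confine your statement to activity, since the 44-residue variant still has lower abundance, faster degradation, weaker association with wild-type enzyme and some retention in the endoplasmic reticulum. If any replacement repeatedly reaches the wild-type value, write that activity does not depend on the native stem sequence in this system.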